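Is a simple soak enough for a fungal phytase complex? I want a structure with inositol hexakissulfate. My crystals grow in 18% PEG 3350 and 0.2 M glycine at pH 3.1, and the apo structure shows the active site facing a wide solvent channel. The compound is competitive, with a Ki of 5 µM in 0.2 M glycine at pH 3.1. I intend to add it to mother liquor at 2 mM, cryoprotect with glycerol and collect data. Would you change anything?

Your plan is sound, so go ahead. Highly charged substrate mimics cause trouble when crystals grow at a pH where the compound binds much more weakly than it did in the assay. In that case, you would measure inhibition across a pH range and transfer the crystals to a better value. Your Ki, however, was measured in the growth buffer at the growth pH, and binding there is already tight. You have no reason to shift it.

The expected occupancy is [L]/([L] + Ki), where [L] is the inhibitor concentration. With both in micromolar, that is 2000/2005, or above 99%. This estimate is optimistic, but your margin is wide, your site is accessible and your recipe contains no obvious competing salt.

Prepare mother liquor with 2 mM inhibitor from a stock adjusted to pH 3.1, and start with a soak of about twenty minutes. Include the same inhibitor concentration in the glycerol solution so that it does not wash out. Afterward, confirm the whole molecule in an omit map, using the axial substituent to orient it.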